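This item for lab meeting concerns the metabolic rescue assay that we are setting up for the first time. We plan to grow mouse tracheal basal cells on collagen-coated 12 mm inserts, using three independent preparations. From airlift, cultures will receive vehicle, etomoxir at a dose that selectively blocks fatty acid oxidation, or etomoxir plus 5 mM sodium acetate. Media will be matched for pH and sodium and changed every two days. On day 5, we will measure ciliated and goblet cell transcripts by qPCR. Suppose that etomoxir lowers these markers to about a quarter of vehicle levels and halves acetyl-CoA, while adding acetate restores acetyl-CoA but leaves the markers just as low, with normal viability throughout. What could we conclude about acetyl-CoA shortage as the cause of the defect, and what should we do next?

My first reading is that acetyl-CoA shortage doesn't explain the defect, since the metabolite recovers and the markers don't. But a failed rescue can have other causes.

Could acetate have gone unused? The restored acetyl-CoA argues against that. Sodium and pH are matched, viability is normal, and the etomoxir dose is selective, so I can set those aside too.

Could the relevant pool still be depleted? A whole-cell measurement can't exclude that, although acetate can supply both mitochondrial and nucleocytosolic acetyl-CoA, which makes it a less pressing explanation.

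What I can't dismiss is that acetate has its own effect on differentiation, even though findings on this vary from lab to lab. It appears only alongside etomoxir, and this assay is new to us, so nothing shows that these cells differentiate normally in 5 mM acetate for five days. That is well above usual circulating levels, and acetate can alter histone acetylation and receptor signalling without killing cells. If it relieved the shortage while independently holding back differentiation, I would see exactly these results.

I would therefore conclude only that this acetate regimen restores bulk acetyl-CoA without restoring the markers. Shortage remains a possible cause.

Next, I would run vehicle, acetate alone, etomoxir alone and the combination side by side in all three preparations, with the same matched media and day 5 measurements. Since we are still setting up, I would add that fourth arm now.

If acetate alone lowers the markers, the rescue is confounded, and we need a dose that spares differentiation while still restoring acetyl-CoA. If it leaves them normal and the combination still fails, bulk acetyl-CoA shortage is unlikely to be the sole cause. I can't confidently predict which we will see, but I am confident that we shouldn't reject the hypothesis without that arm.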